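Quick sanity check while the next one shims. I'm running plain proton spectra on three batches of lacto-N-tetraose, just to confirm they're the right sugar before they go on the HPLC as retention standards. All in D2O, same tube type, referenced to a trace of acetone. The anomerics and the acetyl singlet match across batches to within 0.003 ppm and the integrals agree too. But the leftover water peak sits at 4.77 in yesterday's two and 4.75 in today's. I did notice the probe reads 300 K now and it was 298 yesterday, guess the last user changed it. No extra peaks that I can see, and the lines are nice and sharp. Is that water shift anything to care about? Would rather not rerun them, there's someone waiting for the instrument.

No, that shift is nothing to worry about, and you don't need to rerun them. The residual water peak moves upfield by about 0.01 ppm per degree as the sample warms, so going from 4.77 to 4.75 is just what you'd expect for 298 to 300 K.

The sugar signals are far less sensitive to temperature, and your matching anomerics, acetyl singlet and integrals support all three batches being the same compound. Note the temperature with each spectrum and hand over the instrument when this one finishes.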